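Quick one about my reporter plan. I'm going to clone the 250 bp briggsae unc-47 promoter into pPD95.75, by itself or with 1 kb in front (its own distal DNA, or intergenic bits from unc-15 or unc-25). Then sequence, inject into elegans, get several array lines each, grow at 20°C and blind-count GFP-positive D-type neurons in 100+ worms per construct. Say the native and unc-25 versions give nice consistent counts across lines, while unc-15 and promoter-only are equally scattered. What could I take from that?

I start from what this kind of reporter assay relies on: elegans transcription factors must read the promoter, and differences between constructs must exceed the quirks of individual arrays. A briggsae unc-47 promoter is a reasonable fit, since the GABAergic programme is conserved and the 19 D-type neurons give a fixed number to count against.

I do wonder about array mosaicism, because losing an array removes GFP from cells whatever the promoter does. But to create this pattern, unstable arrays would have to fall repeatedly to the same two constructs. With several independent lines each, that seems unlikely.

Then I ask whether the backbone represses the short promoter, so that any added DNA helps just by pushing it away. That would predict rescue by the unc-15 fragment too, since it supplies the same 1 kb. It behaves like the bare promoter, so distance alone cannot account for the difference.

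Assuming the consistent counts are also near the full complement, I would conclude that the 250 bp promoter can drive D-type expression, but does so unreliably, and that upstream DNA makes it more reliable in a sequence-dependent way. The property is not unique to the native distal region, because the unc-25 fragment substitutes, yet not every intergenic fragment has it. I couldn't yet say whether it reflects particular binding sites, base composition or chromatin organisation, or whether it works by lifting expression above the detection threshold. The conclusion applies to arrays in elegans at 20°C.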